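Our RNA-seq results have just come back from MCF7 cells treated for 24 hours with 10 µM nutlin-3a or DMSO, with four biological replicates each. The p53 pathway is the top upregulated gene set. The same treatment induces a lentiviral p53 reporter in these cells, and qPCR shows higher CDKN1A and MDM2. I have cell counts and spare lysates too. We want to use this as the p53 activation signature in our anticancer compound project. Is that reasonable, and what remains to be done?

An integrated reporter and endogenous p53 targets both sit in chromatin, so a compound that displaces nucleosomes can raise them together without p53. Gene set enrichment shares that weakness because it reads the same transcripts. For a DNA intercalator, you would therefore need matched p53-knockout cells and a control such as bleomycin, which breaks DNA while leaving histones in place.

You used nutlin-3a, which occupies the p53-binding pocket of MDM2 and does not act by intercalating or evicting histones. The shared cause is absent, and MCF7 cells have wild-type p53. You can read the agreement among your assays as p53 activation and proceed normally.

1. Check that the replicates cluster by treatment. Test differential expression from raw counts, including batch in the model if samples were prepared separately.

2. Rank all expressed genes by the test statistic. Report the normalized enrichment score, false discovery rate and leading-edge genes for the p53 set.

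3. Normalize the qPCR to stable reference genes, and compare the direction of each change with the sequencing.

4. Correct the reporter for background and cell number. Give both the ratio of treated to DMSO signal and the difference between them.

5. Blot the spare lysates for p53 and p21 to document the protein response.

6. Define the signature with stated cutoffs, and label it with the cell line, dose and time. At 24 hours it will include downstream effects of cell cycle arrest as well as direct targets.

If a DNA-binding compound later matches this signature, the match alone will not establish its mechanism. Reports of intercalators bypassing p53 are few and not all labs agree, so check that compound yourself in cells with and without p53. Your current analysis can go ahead as it stands.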